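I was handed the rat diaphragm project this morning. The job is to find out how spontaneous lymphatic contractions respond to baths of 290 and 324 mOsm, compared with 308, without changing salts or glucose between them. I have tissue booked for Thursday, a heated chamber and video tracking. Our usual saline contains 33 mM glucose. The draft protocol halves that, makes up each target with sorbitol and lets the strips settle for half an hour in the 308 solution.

The sorbitol has to go. Even at constant osmolarity, replacing half the glucose with it costs about a fifth of the frequency within ten minutes, and replacing all of it costs about half. Its dose would rise with osmolarity, which baseline normalization cannot untangle. I'll use mannitol, but that is dependable for only about 20 minutes, so settling in it would spend my whole window.

1. I'll check glucose first by comparing frequency at our level and about 5 mM. High glucose suppresses mouse popliteal vessels, and I want a non-suppressive level for both equilibration and validation.

2. I'll make one base of 119 mM NaCl, 5 mM KCl, 25 mM HEPES, 2 mM CaCl₂, 2 mM MgCl₂ and 16.5 mM glucose at pH 7.4. Adding 1, 16.5 or 33 mM mannitol gives about 290, 308 or 324 mOsm, which I'll confirm by osmometer. Lower glucose would need its own validation. I won't remove NaCl to reach 290, because that can nearly stop contractions.

3. To validate the swap, I'll record for 5 minutes in glucose-only saline at 37°C, then for 20 in the 308 mannitol control. The period of agreement with strips left in glucose-only saline sets my window.

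4. Experimental strips will equilibrate in glucose-only saline. Each then gets 5 minutes of baseline in the mannitol control and one test solution for up to 15 minutes, if my window allows.

5. I'll count contractions every minute and compare them with baseline and time-matched mannitol controls. At 290, I expect a rise of roughly a third near 5 minutes, then a dip below baseline, so I'll report peak and late values separately. At 324, marked slowing is likely, but labs differ, so I need to see what ours do.

High mannitol doses aren't proven fully inert, and any longer exposure will mean validating again.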